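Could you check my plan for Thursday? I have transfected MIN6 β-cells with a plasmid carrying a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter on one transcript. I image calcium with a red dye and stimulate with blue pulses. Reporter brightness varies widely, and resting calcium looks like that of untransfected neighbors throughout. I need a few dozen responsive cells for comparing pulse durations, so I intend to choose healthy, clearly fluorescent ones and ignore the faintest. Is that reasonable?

Yes, choose the clearly fluorescent cells. Picking by brightness can mislead when a STIM1 fragment has to work through a cell's endogenous Orai, because in a β-cell line the response can then shrink as expression rises. Your transcript already supplies human Orai1 with the human actuator. Cells that make more actuator also make more of the matching channel, so responses should be largely independent of brightness.

Here is how I would run the day.

1. Keep the dishes dark and find cells using the near-infrared reporter. Fix your brightness threshold before seeing any responses.
2. Record the red dye without blue light, subtract background, and average those frames to obtain F0.
3. Deliver the pulse durations in varied order, allowing calcium to return to baseline between them.
4. Calculate (F − F0)/F0 over time and compare durations at a fixed point chosen from the traces. Retain any selected cells that fail to respond.
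5. Use untransfected neighbors as the illumination control, and repeat on independent transfections.

Your construct and selection rule can stay as they are.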